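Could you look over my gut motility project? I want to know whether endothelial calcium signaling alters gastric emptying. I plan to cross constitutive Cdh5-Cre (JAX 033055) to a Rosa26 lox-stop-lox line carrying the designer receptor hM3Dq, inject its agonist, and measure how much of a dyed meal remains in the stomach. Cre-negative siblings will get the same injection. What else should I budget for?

Budget for crossing your receptor allele to Tie2-Cre (JAX 008863). With Rosa26 HyPer-DAAO, your driver targets nearly all nodose and lumbar dorsal root ganglion neurons, whereas Tie2-Cre gives no detectable expression in the latter. Your allele may behave similarly, letting the agonist alter emptying through sensory nerves.

The stomach has vagal input, and nodose sparing by Tie2-Cre remains uncertain. Stain nodose and stomach-supplying spinal ganglia from both crosses for the receptor, NeuN and CD31. Confirm vascular receptor activity and dose identically. Claim support for an endothelial effect only if it persists with those neurons spared.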